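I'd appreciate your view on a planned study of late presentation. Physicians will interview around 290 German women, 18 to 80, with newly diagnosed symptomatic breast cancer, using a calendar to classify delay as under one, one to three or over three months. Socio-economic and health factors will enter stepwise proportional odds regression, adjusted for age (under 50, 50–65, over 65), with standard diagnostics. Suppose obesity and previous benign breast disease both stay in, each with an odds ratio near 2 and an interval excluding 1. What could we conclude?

An odds ratio near 2 in this model means about twice the odds of a longer delay at either boundary, one month or three, with the other retained factors held constant. The planned diagnostics can check whether one ratio suits both boundaries.

Recall is one possible distortion, since women with earlier benign disease may date a new symptom differently. However, interviews soon after diagnosis, a calendar and broad categories limit this. Errors unrelated to the predictors would usually weaken associations, and creating a doubling would take substantial, systematic misdating.

Stepwise selection is another, because it tends to inflate retained coefficients and understate their uncertainty. With 290 women, this could matter for a borderline interval, but it mainly qualifies the size of the estimates. A model with prespecified covariates would show how stable they are.

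The reasonable conclusion is that, among comparable women with symptomatic breast cancer, obesity and previous benign breast disease are each associated with longer reported delay, independently of age group and the other retained factors. Each roughly doubles the odds, which is not the same as doubling the duration, and the true effects may be somewhat smaller. Both groups are sensible candidates for encouraging prompt consultation, although explanations such as embarrassment or false reassurance would remain hypotheses.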